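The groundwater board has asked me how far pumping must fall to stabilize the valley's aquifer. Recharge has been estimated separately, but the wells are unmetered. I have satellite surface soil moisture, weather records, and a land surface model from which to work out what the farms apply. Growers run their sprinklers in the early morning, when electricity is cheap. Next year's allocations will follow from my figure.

A rushed answer could misstate the cut by inflating current irrigation by about half, even with excellent weekly correlation. Modeled soil can stay drier under constant watering than under equal morning pulses, so a constant-rate fit invents water. Even 0.01 cm³/cm³ can mean 20% or more. I will fit amounts using the growers' hours and carry the spread across plausible schedules into the aquifer budget. Because findings differ elsewhere, I will first simulate a known morning total, retrieve it under both assumptions, and compare seasonal bias.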